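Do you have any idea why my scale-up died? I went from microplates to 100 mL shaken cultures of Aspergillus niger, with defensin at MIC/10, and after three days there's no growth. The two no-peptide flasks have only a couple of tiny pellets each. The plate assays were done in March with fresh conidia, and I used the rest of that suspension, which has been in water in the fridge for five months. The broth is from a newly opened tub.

Your conidia have most likely lost viability after five months in water. The no-peptide flasks barely grew either, so the defensin isn't the main problem. A couple of pellets suggests very few survivors, which even MIC/10 could finish off.

1. Check the old suspension. Count it, plate dilutions on PDA, and score germination on agar after 10 to 16 hours at 30 °C. A good batch should exceed 90%.

2. Start fresh conidia today, ideally from a frozen stock. Grow for five to seven days, harvest in saline with 0.01% Tween 80, filter and count. Inoculate at 10^5 to 10^6 per mL, matching your plate assay if possible, since carrying over a microplate-sized inoculum into 100 mL would also give sparse growth.

3. Rule out the new broth, which is the less likely culprit. Check the recipe and pH, then try old and fresh conidia in both this broth and a trusted batch, without peptide. Fresh conidia should give obvious growth within 24 hours. If they fail only in the new broth, replace it.

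Once the controls grow well, try a few 100 mL flasks at MIC/20, MIC/10 and MIC/5, because potency can shift in shaken culture. If only treated flasks fail then, continue in twofold steps towards MIC/1,000, since some antifungal proteins added at inoculation stop shaken cultures far below their plate MIC. Alternatively, add the defensin to pregrown mycelium if you only need the acute response. In future, use suspensions within a week or two and keep aliquots in 20% glycerol at −80 °C.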